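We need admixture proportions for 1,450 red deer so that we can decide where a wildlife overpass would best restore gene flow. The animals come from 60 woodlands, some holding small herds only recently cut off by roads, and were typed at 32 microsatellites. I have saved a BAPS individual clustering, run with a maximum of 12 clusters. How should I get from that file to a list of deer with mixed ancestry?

Verify the clusters first, because admixture estimates cannot reveal ancestry from a herd that clustering missed. A limit of 12 also makes the search start coarsely, which can hide small, barely diverged herds.

Cluster woodlands as groups with unchanged data and model. If their best log marginal likelihood exceeds your file's, your saved partition is inferior. Repeat individual clustering at limits such as 100, 300, 500 and 800, or from the woodland partition if possible, until scores reach at least the woodland value and stop climbing. Check the winner for family clusters, then estimate admixture from it.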